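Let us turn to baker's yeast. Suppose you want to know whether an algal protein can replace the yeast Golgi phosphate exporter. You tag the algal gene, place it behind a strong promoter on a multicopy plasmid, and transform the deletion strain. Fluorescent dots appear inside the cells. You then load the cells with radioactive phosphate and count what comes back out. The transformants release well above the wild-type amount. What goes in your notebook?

Write "inactive" and you may have thrown away a perfectly good transporter. When cells make that much protein, a trace can end up in the plasma membrane, easily overlooked beside those dots, and probably carry phosphate straight outside. Too much transporter can thus look like none. Put the gene behind the yeast exporter's own promoter, in single copy, and confirm normal expression in two independent strains. Compare their release with wild type and the deletion, and judge replacement from that. Your multicopy strain answers a separate question about what surplus protein does.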